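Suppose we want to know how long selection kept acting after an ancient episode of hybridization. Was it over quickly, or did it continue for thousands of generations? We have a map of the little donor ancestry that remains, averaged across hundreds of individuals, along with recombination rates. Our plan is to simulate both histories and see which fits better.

Prolonged selection leaves its distinctive mark at fine scales, just where your map is weakest. Expect callers to agree poorly at tens to hundreds of kilobases, and well only beyond several megabases. Worse, easier detection where recombination is low can apparently turn the ancestry–recombination correlation negative, depending on caller and posterior threshold.

So vary both. Apply maximal overlap Haar wavelets on an even genetic grid, and correlate coefficients at each scale, between maps first, then with recombination. No cutoff is universal. Fit only scales that hold up, even if the duration stays unresolved.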